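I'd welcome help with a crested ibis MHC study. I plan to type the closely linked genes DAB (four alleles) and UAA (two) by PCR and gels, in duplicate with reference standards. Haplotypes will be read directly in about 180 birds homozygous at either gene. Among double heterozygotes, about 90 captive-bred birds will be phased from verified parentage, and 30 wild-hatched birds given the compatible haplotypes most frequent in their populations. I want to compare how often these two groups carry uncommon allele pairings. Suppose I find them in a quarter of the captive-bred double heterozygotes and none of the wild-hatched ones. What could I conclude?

I first ask whether an uncommon pairing has the same chance of being seen in both groups. Each double heterozygote has two possible phases, and the gels can't distinguish them. In captive-bred birds, informative parents can reveal the uncommon phase. In wild-hatched birds, my rule picks the common phase, so uncommon pairings are recorded only when a genotype leaves no common alternative. Duplicates and standards confirm the alleles but can't check that choice.

Could this error be big enough? If wild-hatched birds also had a rate of one quarter, I'd expect seven or eight carriers among 30, and the rule could hide them all. Tight linkage doesn't rescue me, because the pedigrees show that these pairings exist.

I could therefore conclude that about a quarter of the captive-bred double heterozygotes carry uncommon pairings, but not that the groups differ, since the wild zero is largely built into the method. I'd rephase the captive birds with the frequency rule, ignoring parentage, to see how many pairings vanish. For a real comparison, I'd phase the wild birds through relatives or long-range molecular typing. Meanwhile, I could compare the directly read haplotypes among the 180 birds by origin, allowing for their selection by homozygosity.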